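When does a buffer become a reactant? In assays of transport-vesicle budding, concentrated acetate binds the coat-protein pocket that recognises both cargo and a weakly binding drug. It possibly competes with each, making the drug's effect look small. The general point is that low affinity offers little protection against a very large excess.

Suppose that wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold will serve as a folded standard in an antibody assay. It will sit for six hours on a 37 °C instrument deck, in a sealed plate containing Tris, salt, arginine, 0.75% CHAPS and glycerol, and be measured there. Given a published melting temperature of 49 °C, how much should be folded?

Here too, a supporting ingredient greatly outnumbers the protein, so weak contacts can matter. CHAPS corresponds to acetate, and the surfaces exposed by unfolding probably correspond to the pocket. The outcome, however, is a matter of observation: the domain melts near 37 °C in this formulation, roughly 12 °C below the detergent-free figure. Expect only about half to be folded, so that antibodies needing the native shape may seem to bind poorly.

The attribution to CHAPS is unproven, and detergents stabilise some proteins while destabilising others. Check by following tryptophan fluorescence from 20 to 95 °C, with and without detergent. Whereas acetate can simply be replaced, CHAPS may be needed for solubility, so change the deck temperature instead. Choose about 25 °C, and confirm that this lies below the onset of unfolding.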